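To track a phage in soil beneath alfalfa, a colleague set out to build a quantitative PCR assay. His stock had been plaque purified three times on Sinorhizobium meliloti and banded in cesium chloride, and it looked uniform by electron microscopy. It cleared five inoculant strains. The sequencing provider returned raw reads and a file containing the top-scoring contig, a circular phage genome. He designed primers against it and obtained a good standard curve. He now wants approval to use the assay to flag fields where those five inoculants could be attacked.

Approval should wait, because the assay detects one genome while the five susceptible strains were identified with a whole stock. Nothing yet shows that this genome is responsible for clearing them.

Genomically different phages can have matching particles, band together and persist through three plaque picks. A file containing only the top contig cannot expose such a companion. If one is present and attacks some of the inoculants, the assay could flag the wrong fields despite its good standard curve. Persistent mixtures are known from very limited evidence, and this consequence is an inference, but his own material can settle the question.

The most valuable step is to return to the complete data. He should confirm that the reads came from nuclease-treated particles of the stock he tested, and sequence that stock if they did not. He should then assemble every clean read de novo and examine all viral contigs. Separate circular assemblies, each encoding a terminase, portal and capsid, indicate separate phages. He should compare their depths and search the unmapped reads for a scarce member. If coverage is deep and his target explains essentially all viral reads, he has one phage within the detection limit and needs no mixture tests.

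If another genome emerges, each needs its own primers, for which the large terminase gene is a reasonable target. He should test lysates from several new single plaques, then propagate and resequence any carrying just one marker. If the markers keep appearing together, he should describe co-occurring phages. He should also check for integrase, repressor and excisionase genes and test uninfected host DNA, since his target might be a resident prophage.

Finally, he should verify productive infection of each inoculant by dilution plating. For a mixture, he must also use genome-specific quantitative PCR to learn which member increases over the input on each strain. A field signal can then be linked to the inoculants on which that particular genome multiplies.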